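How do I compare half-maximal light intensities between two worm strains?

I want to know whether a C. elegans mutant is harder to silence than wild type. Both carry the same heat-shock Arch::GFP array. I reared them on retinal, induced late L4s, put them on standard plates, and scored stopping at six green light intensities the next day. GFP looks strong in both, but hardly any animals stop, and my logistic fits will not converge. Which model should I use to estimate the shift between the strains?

Most people would first constrain the fit or turn up the lamp, but neither will give you a meaningful shift. Your Arch probably has almost no retinal bound, so these curves cannot tell you whether the strains differ.

Once feeding ends, free retinal seems to be inadequate within about 6 hours. Induced Arch requires about 12 hours for full activity, so most of your protein arrived after the supply had gone. It fluoresces normally regardless. Collect new curves as follows.

1. Confirm the cause. At 24 hours after induction, put unresponsive worms on retinal for at least 3 hours and retest. Existing Arch should load, and most wild-type animals should now stop.
2. For the real comparison, seed plates with bacteria containing 500 µM all-trans-retinal. Induce late L4s of both strains at 37°C for 30 minutes, and let them recover on those plates in darkness at 20°C.
3. Test both at the same interval, between 12 and 24 hours, because responses fade over subsequent days.
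4. If scoring requires standard plates, wait until hour 24 to transfer. Loaded Arch stays effective for a day or more, whereas earlier transfer would need a pilot.
5. Include never-fed controls for each strain, plus continuously fed controls if you withdraw retinal.
6. Calibrate the 550 nm light as power divided by illuminated area. Bracket 2–5 mW/mm², where about half of wild type should stop, and extend to 11–16 mW/mm², where nearly all should.
7. Fit stopping against log intensity by logistic regression. With logit(p) = a + b ln(I), the half-stopping intensity is exp(−a/b). Report the ratio between strains with a confidence interval, using independent inductions.

The timings are approximate, and retinal loss is inferred from behavior, so check that the mutant's response has plateaued too. Compare expression as well, since mosaic arrays can differ between strains.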